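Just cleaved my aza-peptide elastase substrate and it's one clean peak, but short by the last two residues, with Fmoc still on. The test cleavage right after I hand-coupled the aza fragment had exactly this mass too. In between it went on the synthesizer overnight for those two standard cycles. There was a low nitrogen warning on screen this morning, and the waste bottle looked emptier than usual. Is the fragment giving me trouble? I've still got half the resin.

Your fragment is probably fine, and it looks as though the synthesizer never delivered its reagents. A difficult coupling would leave you with a short peptide without Fmoc. Yours still has it, so even the first deprotection didn't happen. Low nitrogen would explain both that and the missing waste, since many instruments use the gas to move liquids and work the valves.

Check the run log and whether the piperidine and amino acid levels dropped. Then check the cylinder and regulator, and look for leaks at the bottle caps, as one loose cap can drain a cylinder overnight. Once pressure holds, prime the lines and confirm the delivered volumes with an empty vessel.

Your remaining resin should be good, with the Fmoc having protected the chain. Swell about 5 mg in DMF, treat it by hand with fresh 20% piperidine in DMF for 5 and then 15 minutes, wash, and run a test cleavage. A loss of 222 Da shows that it deprotects normally. Trust the mass over a Kaiser test, which is unreliable if the aza residue is terminal. In the unlikely event that Fmoc remains, try 2% DBU with 2% piperidine in DMF, twice for 5 minutes, provided there is no Asp.

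With only two residues left, I'd finish by hand. Swell the resin for 30 minutes, deprotect, and couple each for an hour with 4 equivalents each of Fmoc amino acid, DIC and Oxyma, remembering that you're now at half scale. If the first goes directly onto the aza residue, expect it to be slow, because a semicarbazide is a weak nucleophile. Run that one overnight, check by LCMS, and switch to the symmetric anhydride if it stalls.

Keep the material you cleaved as an HPLC reference for the starting peptide, and watch the first deprotection drain before leaving the next overnight run.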